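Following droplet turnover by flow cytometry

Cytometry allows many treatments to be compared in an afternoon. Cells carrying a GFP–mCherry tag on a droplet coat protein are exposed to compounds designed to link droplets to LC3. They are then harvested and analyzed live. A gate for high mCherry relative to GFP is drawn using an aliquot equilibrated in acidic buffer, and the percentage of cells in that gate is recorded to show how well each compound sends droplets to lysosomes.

The gate registers GFP quenching, which requires an acidic destination. An effective compound may load lysosomes with enough lipid to weaken their acidity, leaving GFP bright and making the compound look poor. The buffered aliquot will look correct regardless.

Pair the cytometry with microscopy of sister wells for every treatment. Label neutral lipid and LAMP1 in channels distinct from the reporter, acquire stacks, and identify droplets wholly within a LAMP1 boundary. Set an imaging cutoff at the 99th percentile of droplet mCherry/GFP ratios in neutralized cells, and determine the share of enclosed droplets exceeding it. If that share is high everywhere, the color ratio is an adequate readout. If it drops with treatment, compare compounds by enclosure and describe the cytometry as a measure of acidified reporter only. LysoTracker cannot arbitrate, since it also needs acid.

A cytometer also misses whatever cells have discharged. Stain intact cells for surface LAMP1, and measure triglyceride in the cells and their serum-free medium at roughly six hours. More surface staining together with more released lipid points to exocytosis. Support for both effects comes largely from synthetic adaptors, so let these checks decide whether they apply to your compounds.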